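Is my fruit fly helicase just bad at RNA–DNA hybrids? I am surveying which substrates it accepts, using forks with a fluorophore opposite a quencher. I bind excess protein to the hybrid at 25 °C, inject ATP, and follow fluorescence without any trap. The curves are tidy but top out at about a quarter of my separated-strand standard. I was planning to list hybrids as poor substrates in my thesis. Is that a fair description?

So far you know the yield from one way of assembling the reaction. With the yeast helicase Hrq1, letting protein sit with ATP before it sees substrate can approximately double the endpoint. That is evidence from a single enzyme on DNA, with no settled mechanism, but you can check yours in an afternoon.

The essential experiment is a matched pair. Keep your current setup for one reaction. For the other, incubate protein with ATP and magnesium, then inject hybrid. Use five minutes at your usual temperature for each, with equal final amounts, say 100 nM helicase, 2 nM substrate, 2 mM ATP and 10 mM magnesium.

Next, scan the incubation period and nucleotide concentration, without assuming that more is better. Basal kcat × enzyme concentration before mixing × time tells you roughly how much ATP is already gone at injection.

Describe the curves by F(t) = A1[1 − exp(−k1·t)] + A2[1 − exp(−k2·t)], setting A2 to zero if one phase fits. Compare rates and summed amplitudes. A higher plateau that an ATPase-dead version cannot reproduce would undermine your label, and you should then retest the other substrates both ways. Matching plateaus send you on to reannealing, protein decay and ATP shortage.

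To finish, assay separate sizing-column fractions, including any monomer, to see whether oligomer breakup could explain a gain. Change each overhang, since poor loading can resemble dislike of hybrids. Also challenge prebound enzyme with ATP plus excess single-stranded DNA. Losing most of the signal points to repeated binding. Be aware that an oligo added against reannealing can become just such a trap.

In your thesis, attach the addition order, substrate and turnover regime to each yield. Either endpoint may still be limited by strands pairing again. Starting with hybrid also folds binding into your rates, so retain preloading for single-turnover questions.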